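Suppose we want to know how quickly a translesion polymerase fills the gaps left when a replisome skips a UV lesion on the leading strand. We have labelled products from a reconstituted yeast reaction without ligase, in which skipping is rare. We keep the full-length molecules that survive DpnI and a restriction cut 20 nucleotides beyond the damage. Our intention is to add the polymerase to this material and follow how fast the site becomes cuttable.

Your rate could partly describe the wrong molecules. Lagging-strand daughters can survive that nearby cut, and testing for duplex farther downstream will not expose them, because they pass. So purify the substrate first. Spread three sites from about 20 to 85 nucleotides out, a span that re-priming gaps can exceed. Add the enzymes cumulatively, and separate the survivors' strands in a denaturing second dimension. Take the shortest window that loses Okazaki fragments but keeps stalled and restart strands. Do check this, since the distances are only starting points. Your filling rate then applies to gaps spanning that window.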